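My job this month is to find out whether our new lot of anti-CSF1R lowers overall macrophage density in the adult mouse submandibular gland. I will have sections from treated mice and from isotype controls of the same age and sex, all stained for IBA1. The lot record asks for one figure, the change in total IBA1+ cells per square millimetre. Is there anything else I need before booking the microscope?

A drop in this gland's macrophages after anti-CSF1R can reflect mainly CD206− loss or loss of CD206+ cells too, since labs differ on how well the latter survive. Were I claiming selectivity or planning to collect survivors, I would first check absolute numbers of each subset on our regimen.

But the record wants only total density, and IBA1 counts answer that whichever subset disappears. I will count blinded sections, average within each mouse, and compare the treated group with the isotype group. I am booking the microscope.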